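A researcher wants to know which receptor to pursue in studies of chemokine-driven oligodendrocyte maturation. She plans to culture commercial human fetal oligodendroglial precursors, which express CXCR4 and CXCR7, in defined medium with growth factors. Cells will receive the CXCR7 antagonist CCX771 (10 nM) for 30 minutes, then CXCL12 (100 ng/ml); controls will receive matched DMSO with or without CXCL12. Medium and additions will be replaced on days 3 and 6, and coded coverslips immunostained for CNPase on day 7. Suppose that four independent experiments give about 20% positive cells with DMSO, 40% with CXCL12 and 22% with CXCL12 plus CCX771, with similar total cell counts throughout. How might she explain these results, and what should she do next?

CXCL12 raises the CNPase-positive fraction by 20 percentage points, and CCX771 removes 18 of them, or about 90% of the response. Selective survival or proliferation could change that fraction without affecting maturation, but similar total counts make this an unlikely main explanation. Gains and losses in different populations would have to balance rather neatly.

Since your cells carry both receptors, I would consider whether the drug is really reporting on CXCR7. At 10 nM, direct blockade of CXCR4 is unlikely. CCX771 can, however, recruit β-arrestin to CXCR7 and alter its chemokine scavenging, which could affect CXCR4 indirectly. Scavenging should matter less with CXCL12 replenished at 100 ng/ml, and receptor cross-talk would still make CXCR7 a relevant control point. This limits a claim that CXCR7 acts alone, without changing which receptor is your best lead.

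You also lack a group given CCX771 alone, so the drug might suppress maturation independently of CXCL12. It would have to nearly halve maturation in general, without reducing cell numbers, and happen to land almost exactly on baseline. That is possible, but blockade of the CXCL12 response is more plausible at this low concentration.

The likeliest explanation is that CXCL12 promotes early oligodendroglial differentiation largely through CXCR7, so that is the receptor to pursue. Next, confirm it with CXCR7 knockdown, include CCX771 alone, and run CXCR4 knockdown or blockade alongside to see whether the receptors cooperate. If you use AMD3100, keep its concentration low, since high concentrations can activate CXCR7. Add a later marker such as myelin basic protein to establish whether the CNPase increase carries through to fuller maturation.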